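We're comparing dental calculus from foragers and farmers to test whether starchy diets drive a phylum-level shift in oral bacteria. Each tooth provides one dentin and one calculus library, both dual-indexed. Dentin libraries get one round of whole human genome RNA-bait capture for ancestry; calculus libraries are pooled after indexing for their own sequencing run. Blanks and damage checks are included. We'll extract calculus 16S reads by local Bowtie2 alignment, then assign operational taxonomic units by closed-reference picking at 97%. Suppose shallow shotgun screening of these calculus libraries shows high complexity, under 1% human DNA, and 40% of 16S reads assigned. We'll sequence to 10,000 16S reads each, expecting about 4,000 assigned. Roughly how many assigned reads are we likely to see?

Getting 4,000 depends on the 40% from screening carrying over to the deeper run, so let's see what could change between them.

The human capture catches my eye first, because baits can distort which microbial fragments remain in a library. But only the dentin libraries are captured. The calculus libraries are separate and have their own run, so neither capture bias nor index hopping from dentin has a route in. With under 1% human DNA, host sequence isn't taking much of the run either.

Then there's the ancient DNA itself. Short, damaged fragments can pass a local alignment and still fail at 97% identity, and some oral taxa will lack a close reference. That would worry me if 40% were borrowed from modern samples, but it comes from these very libraries, so those losses are already counted.

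Could depth itself lower the fraction? Closed-reference picking compares each read with a fixed database, so a read's chance of assignment doesn't depend on how many others you sequence. You'll find more rare taxa, but the assigned share should hold. Running out of unique molecules is another possibility. If 16S makes up roughly 0.1–0.2% of reads, you need about five to ten million reads per library, which high-complexity libraries should supply without much duplication.

That leaves ordinary scatter. At a true rate of 40%, counting noise on 10,000 reads is about 100 either way at 95% confidence. The screening estimate is looser: if it rested on 500 16S reads, for example, the forecast would be uncertain by about 400. Individual teeth will also vary with preservation and community composition, but none of this points systematically up or down.

I'd expect about 4,000 assigned reads per library on average, and I'd sequence as planned.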